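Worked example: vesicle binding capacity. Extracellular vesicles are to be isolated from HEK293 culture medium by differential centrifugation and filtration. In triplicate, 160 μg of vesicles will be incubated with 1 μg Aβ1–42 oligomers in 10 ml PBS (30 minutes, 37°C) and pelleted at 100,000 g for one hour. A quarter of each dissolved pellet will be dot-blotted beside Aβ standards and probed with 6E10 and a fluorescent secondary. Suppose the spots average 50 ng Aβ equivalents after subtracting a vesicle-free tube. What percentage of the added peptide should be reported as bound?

The arithmetic gives me 50 ng in a quarter of the pellet, so 200 ng in the whole pellet, out of 1,000 ng added. Before accepting that, I want to know whether anything else could supply the signal.

The 6E10 epitope is also present in amyloid precursor protein, which HEK293 cells express and can release in vesicles, and a vesicle-free tube would not subtract it. How much would be needed? Fifty nanograms of Aβ, at about 4.5 kDa, is 11 pmol of epitope. Matching that with a precursor of roughly 100 kDa would take about 1.1 μg in a spot containing 40 μg of vesicles, or nearly 3% of their protein. That is implausible for cells not engineered to overexpress it. At a rough but generous 0.01 to 0.1% of vesicle protein, the precursor would contribute about 0.2 to 2 ng of Aβ equivalents, shifting the result by less than one percentage point. Its cleavage fragments carry at most one epitope each and are unlikely to close so large a gap. Vesicles without added peptide would confirm this, but I would not expect a meaningful correction.

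I also consider peptide that sediments by itself or sticks to the tube, since oligomer preparations can contain larger aggregates. This could be appreciable, but it is what the vesicle-free tube measures, and it has already been subtracted. The vesicles would have to change that background greatly without binding the peptide, and nothing here suggests that they do.

I would report about 20% of the added peptide as bound, equivalent to 200 ng per 160 μg of vesicles, or 1.25 ng per μg, under these incubation conditions.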